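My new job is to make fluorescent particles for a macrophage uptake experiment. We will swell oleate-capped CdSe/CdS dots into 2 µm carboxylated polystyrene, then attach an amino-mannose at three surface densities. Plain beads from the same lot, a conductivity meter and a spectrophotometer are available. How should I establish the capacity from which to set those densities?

The easy route would be to count everything that consumes base and call it attachment sites. That assigns a whole signal to one contributor, and any others inflate the estimate. I remember that dilute benzene-degrading cultures can make nitrite before touching the benzene, probably by feeding on vitamins, so converting nitrite into benzene consumed credits them with work they haven't done.

My equivalent of nitrite is titrated acid. The dots' oleate apparently contributes groups that protons can reach and larger molecules cannot. I would overstate the mannose densities, and might conclude that macrophages respond poorly to a coating that was mostly missing.

Nor can the plain beads stand in. These dots are known to settle at the surface despite being hydrophobic, probably binding its carboxyls. Swelling can leave a third of the couplable sites even as titration climbs.

So I'll measure the loaded beads, with plain ones alongside. I'll activate replicate 5 mg portions with EDC/sulfo-NHS at pH 5 for an hour, couple the cleavable amine N-APPA overnight at pH 8, and wash. After 45 minutes in 4 mM TCEP, I'll pellet the beads and read the pooled supernatant and washes at 343 nm. That capacity will cap my mannose series.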